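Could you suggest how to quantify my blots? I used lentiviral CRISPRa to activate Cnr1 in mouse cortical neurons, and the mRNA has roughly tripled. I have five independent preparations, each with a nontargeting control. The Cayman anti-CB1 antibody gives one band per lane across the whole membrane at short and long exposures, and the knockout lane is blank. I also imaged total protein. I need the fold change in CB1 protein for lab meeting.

The usual approach is to measure the strongest band, and it can mislead when an antibody detects several that respond differently. After Cnr1 activation in mouse neurons, the Immunogenes antibody can show a faint ~45 kDa band rising two- to fivefold while the dominant ~33 kDa band barely moves. Measuring the dominant band or the sum then hides the increase, even if both vanish in a knockout. Results from different labs are mixed, so check that pattern yourself if you ever switch antibodies.

Your antibody gives one band even at long exposure. There is no second signal to pick wrongly or add in, so ordinary densitometry is right.

1. Run a lysate dilution series, and choose an exposure that keeps both groups in the linear range.
2. Subtract local background, and divide the band by its lane's total protein.
3. Divide each value by the mean of the nontargeting controls.
4. Report the fold change with a confidence interval, treating preparations as replicates.

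Compare the direction with your mRNA result, but do not expect the protein to triple exactly.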